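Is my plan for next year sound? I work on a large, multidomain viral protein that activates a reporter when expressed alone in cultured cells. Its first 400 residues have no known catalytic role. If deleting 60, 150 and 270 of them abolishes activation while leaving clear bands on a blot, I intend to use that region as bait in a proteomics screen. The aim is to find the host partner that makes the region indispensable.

Not yet, because the screen assumes a requirement that those cuts cannot prove. They may all share one defect. In one herpesvirus protein, a longer deletion partly works where shorter ones fail. Yours may not, but checking costs far less than proteomics.

Delete all 400 residues and assay two independent clones beside wild type, empty vector and an inactive truncation, with a blot. Reproducible activity above empty vector makes the region dispensable in this assay. Screen on your present premise only if the remainder accumulates, appears folded and also fails a second endpoint.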